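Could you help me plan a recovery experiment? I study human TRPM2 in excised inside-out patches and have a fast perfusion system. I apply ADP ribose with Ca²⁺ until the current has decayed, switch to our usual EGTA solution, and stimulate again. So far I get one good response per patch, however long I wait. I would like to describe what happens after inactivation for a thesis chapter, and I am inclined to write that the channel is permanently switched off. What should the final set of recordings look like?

Writing "permanently" now could mistake a property of your wash for a property of the channel. With 1 mM EGTA, about 1 nM Ca²⁺ remains free. Because Ca²⁺ promotes inactivation, the inactivated form must grip it more strongly, and the human protein seems to hold on even at that level. Its escape rate is roughly k₀/(1 + [Ca²⁺]/K), where k₀ applies at zero Ca²⁺ and K is that form's apparent dissociation constant. Waiting longer achieves little when Ca²⁺ greatly exceeds K.

First, change the wash, which matters more than anything else. Use 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, titrated to pH 7.1 with NaOH, to bring Ca²⁺ into the low picomolar range. Add neither Mg²⁺ nor ADP ribose. The former ties up CDTA, and the latter helps hold the channel in its Ca²⁺-bound inactivated form.

Second, buffer your pipette with 1 mM EGTA. Have 10 µM dioctanoyl-PIP₂ and 200 µM AMP in everything you perfuse, so that PIP₂ is maintained and native TRPM4-like currents are blocked.

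Third, drive the current down with 32 µM ADP ribose plus about 110 µM free Ca²⁺, and switch to CDTA. Find the useful interval by trying ten seconds through several minutes. Use your fast perfusion for just a few 1–2 s agonist pulses, because rescued channels inactivate again very quickly.

Fourth, divide each peak by the original one and fit against total time in the wash, with pulse time subtracted. Give the plateau as well as the time constant, since you should expect only some current back.

Fifth, run EGTA and then CDTA for matching times on a single patch. Recovery confined to CDTA argues for trapped Ca²⁺. Use zebrafish TRPM2 to confirm that your rig detects recovery.

In the chapter, acknowledge that support in human channels is qualitative, that your picomolar figure comes from 25 °C constants, and that CDTA could be removing structural metals. Make no claim about recovery in intact cells.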